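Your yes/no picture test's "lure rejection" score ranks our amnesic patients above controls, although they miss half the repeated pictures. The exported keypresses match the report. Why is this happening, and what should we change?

Most likely the score is rewarding forgetting. If "lure rejection" is simply the proportion of similar pictures called "new", someone who remembers nothing and always says "no" scores 100%. Controls remember the original, so its lure feels familiar and sometimes fools them. Your patients' 50% miss rate fits this, and the matching keypresses make an export error unlikely.

Replace the score with one that compares responses to repeats and lures. I would use d′, calculated as z(hit rate) minus z(lure false alarm rate), adding 0.5 to each count and 1 to each trial total to avoid infinite values. As an illustration, a patient who says "yes" to 50% of repeats and 40% of lures rejects more lures than a control with 90% and 55%, yet their d′ values are about 0.25 and 1.16.

You can check this on your existing data by tabulating each person's "yes" rates for repeats, lures and any completely new pictures.

- If patients accept repeats and lures about equally often, they are not distinguishing them, and the advantage should vanish or reverse with d′.
- If they also say "yes" less often than controls to completely new pictures, cautious responding is contributing. Report the response criterion alongside d′.
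- If patients still come out ahead on d′, check that controls understood that "yes" means exactly the same picture, and that both groups had the same lures, delay and correct answer key.

For the next round, give practice with feedback on similar pictures, keep the instruction on screen so that patients need not remember it, and include completely new pictures if you don't already. If patients are near chance, shorten the lists or show each picture twice.

If you need to separate noticing a change from forgetting the original, which d′ cannot do, offer "old", "similar" and "new", and score "similar" responses to lures minus "similar" responses to completely new pictures. Patients may find three options harder or use "similar" for "unsure", so pilot it and keep yes/no if they struggle.

If response bias remains a concern, switch to a forced choice between each original and its lure. This largely removes yes/no bias, but familiarity can support that choice, so patients with selective hippocampal damage may look less impaired on it.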